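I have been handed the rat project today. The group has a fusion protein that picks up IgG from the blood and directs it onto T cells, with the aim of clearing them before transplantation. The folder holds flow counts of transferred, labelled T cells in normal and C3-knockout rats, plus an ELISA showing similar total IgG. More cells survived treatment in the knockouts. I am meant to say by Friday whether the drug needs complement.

A quick yes could credit complement with a difference caused entirely by the rats' antibodies. Growing up without C3 may change the IgG this drug picks up. That ELISA cannot reassure me, since equal totals can conceal subclasses that work very differently.

I will request a repeat, giving both strains, including vehicle animals, one polyclonal IgG batch before dosing. The rat dose needs a pilot. Then I will compare 1 − (treated recovery / mean vehicle recovery) between strains. If the shortfall persists, complement becomes more plausible. If it disappears, I will write that C3 is unnecessary when suitable IgG is available.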